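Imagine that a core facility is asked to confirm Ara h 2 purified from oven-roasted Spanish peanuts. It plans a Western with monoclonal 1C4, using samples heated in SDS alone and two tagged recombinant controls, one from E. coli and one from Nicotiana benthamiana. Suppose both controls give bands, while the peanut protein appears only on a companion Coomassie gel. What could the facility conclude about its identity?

Start from what a band requires: protein on the membrane, functioning reagents, and a form of the protein that the antibody detects. A blank implies absence only when the last two conditions hold.

The controls establish functioning reagents. Neither contains the natural protein, so even together they cannot establish that it is in a detectable form.

For this material, that condition fails. Non-reduced Ara h 2 purified from roasted peanuts reaches the membrane, where pooled IgE from allergic patients binds it strongly, yet 1C4 gives no signal. Both recombinants are detected regardless of reduction. The right protein and the wrong protein thus predict the same blank, which cannot settle identity.

Reduction restores 1C4 detection and so separates the two predictions. The sample must therefore receive dithiothreitol (DTT) before electrophoresis. Dilute 4× buffer (200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol, bromophenol blue) fourfold with sample and hold at 95 °C for 10 minutes. Run 2 µg, transfer to nitrocellulose, and follow 1C4 at 1:1,000 with colorimetric alkaline phosphatase detection. Authentic isoforms appear near 16–18 kDa, and the facility should base its report on this blot.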